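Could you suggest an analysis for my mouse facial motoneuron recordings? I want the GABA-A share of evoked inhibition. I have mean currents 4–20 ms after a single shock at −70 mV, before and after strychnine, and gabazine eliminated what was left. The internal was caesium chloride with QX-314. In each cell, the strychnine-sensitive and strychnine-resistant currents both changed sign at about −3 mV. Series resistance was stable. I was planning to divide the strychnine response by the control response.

Go ahead with that division. It misleads when GABA-A and glycine currents reverse at different voltages, particularly if the holding potential lies near one of them. That happens in some preparations and not others, so it needs checking, and your recordings already supply the check. Both components reverse at −3 mV, so their 67 mV driving forces cancel.

For each cell, calculate I_strychnine/I_control as the GABA-A share of conductance, and take the remainder as glycine. Summarize across cells, stating the holding potential, the single shock and the averaging window.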